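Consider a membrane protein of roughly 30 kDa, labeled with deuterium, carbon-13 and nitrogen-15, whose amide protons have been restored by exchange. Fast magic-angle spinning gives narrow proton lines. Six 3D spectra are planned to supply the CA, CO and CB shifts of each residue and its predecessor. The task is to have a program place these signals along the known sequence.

The telling detail is that every peak carries only one carbon frequency. Assembling a residue therefore depends entirely on shared H and N coordinates.

Suppose k amides coincide. Their k CA peaks and k CO peaks can be paired in k! ways. At fixed linewidth, the number of coinciding amide pairs grows roughly as the square of chain length, and each carbon shift also matches more candidate neighbors. Near 280 residues, automation may settle only about a quarter of them.

Two remedies follow. First, put both carbons in one peak. The 4D (H)COCANH gives CO(i), CA(i), N(i) and H(i), while (H)(CO)CACONH gives the same carbon pair at amide i+1. Second, avoid carbon matching. The 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH attach N(i−1) and N(i+1), respectively, to amide i.

Both remedies attack the same ambiguity, so one can roughly double coverage while the second contributes much less. Hence, plan six spectra plus one whole pair, choosing 4D when sensitivity allows. This argument does not fix the size of the gain, and evidence is sparse, so measure it by withholding peak lists from the calculation.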